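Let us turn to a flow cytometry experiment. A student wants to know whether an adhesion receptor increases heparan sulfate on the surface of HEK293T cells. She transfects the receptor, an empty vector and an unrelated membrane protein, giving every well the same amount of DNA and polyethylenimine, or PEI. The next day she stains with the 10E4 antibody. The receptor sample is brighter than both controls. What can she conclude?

PEI drives heparan sulfate proteoglycans into cells, so her controls may be depleted. A receptor that merely slows this loss will outshine both, however carefully she matches doses. She should repeat all three transfections with Lipofectamine alongside PEI, add untreated cells, and first verify that Lipofectamine with empty vector leaves staining unchanged. If the receptor lifts staining above controls and untreated cells with both reagents, that supports a true increase. If it only brings PEI wells back toward untreated levels, that suggests protection, and she should call the effect PEI-dependent.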